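A sparse patch on a stained fish retina, an anatomist would suppose, is a place with few cones. Yet processing for in situ hybridization, which marks cells by their RNA, probably dislodges photoreceptors. Counts fall although the remaining cells stain well.

Likewise, a biochemist may call a small RNA free because it sediments apart from ribosomes, when it actually detached during lysis and centrifugation. Both observers would be reading a loss in preparation as an absence in life.

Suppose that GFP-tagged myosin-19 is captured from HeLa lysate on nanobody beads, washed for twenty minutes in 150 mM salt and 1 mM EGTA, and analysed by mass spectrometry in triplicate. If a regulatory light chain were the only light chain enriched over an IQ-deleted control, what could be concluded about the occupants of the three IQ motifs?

Here again, the count comes after a disruptive step. Sturdy attachments outlast frail ones, so the final sample overrepresents them. The cases share this pattern, though their mechanisms differ.

| Case | Disruption | What persists | What is missed |
|---|---|---|---|
| Retina | Hybridization | Well-stained cones | Cones, probably detached |
| Gradient | Lysis and spinning | Ribosomes | Loosely bound RNA |
| Pulldown | Washing | Regulatory chain | Calmodulin, probably released |

Awarding all three motifs to the regulatory chain would therefore overstate its share, however well the triplicates agreed.

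Conclude only that it is the most firmly retained partner. Calmodulin can show no enrichment in EGTA even though the best-supported working form of myosin-19, also in EGTA, has two calmodulins and one regulatory chain.

To go further, run a matching pulldown in 1 mM calcium, which happens to preserve calmodulin on this myosin. Then titrate the two chains individually and jointly into EGTA gliding assays, spanning 0–10 µM calmodulin. Faster movement suggests vacant sites, while slowing by excess regulatory chain probably reflects competition for them. Given both, deliver regulatory chain through coexpression alone and keep calmodulin saturating.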